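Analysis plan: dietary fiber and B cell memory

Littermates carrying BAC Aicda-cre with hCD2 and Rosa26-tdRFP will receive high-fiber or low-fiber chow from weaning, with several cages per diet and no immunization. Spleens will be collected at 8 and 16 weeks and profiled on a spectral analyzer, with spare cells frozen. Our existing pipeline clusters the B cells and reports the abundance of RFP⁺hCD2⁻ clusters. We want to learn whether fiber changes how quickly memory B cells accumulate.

A cluster will count as memory only with evidence beyond RFP. Low Aicda expression in developing B cells can activate the reporter while hCD2 remains undetectable. These cells become labeled naive cells, so discarding transitional clusters does not remove them. An apparent diet effect could therefore reflect altered B cell development. Findings elsewhere are inconsistent, and we will verify the background in our animals.

1. For every mouse, on both diets and at both ages, we will record b, the RFP⁺ proportion of T2 cells, and f, that of mature non-germinal-center cells. We will report b/f as a rough developmental share, which assumes that labeling is steady and does not affect survival. Values approaching one mean RFP alone says little about memory. Cre-negative samples will serve only to set the fluorescence threshold.

2. After unmixing, we will retain live, single CD19⁺B220⁺CD138⁻ events negative for a dump containing CD3, as T cells can also carry the label. Successive CD93⁻CD43⁻, CD38⁺GL7⁻ and RFP⁺hCD2⁻ gates will define the input for clustering.

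3. The primary outcome will be the number of IgM⁻IgD⁻ cells per spleen within that input, confirmed by IgG or IgA staining.

4. The secondary outcome will be IgM⁺ cells positive for CD73, CD80 or PD-L2, after marginal zone cells are excluded. We will acknowledge that this omits memory cells without those markers.

5. If events are sparse, we will acquire more cells or pool cage mates, leaving the definitions unchanged.

6. From frozen aliquots, we will sort both subsets alongside unlabeled naive and germinal center cells for JH4 intron sequencing. The readout will be the percentage of sequences carrying mutations, since an average can be driven by a small minority. We will interpret it as enrichment only.

7. We will model each outcome by diet, age and their interaction, accounting for cage. A change confined to total RFP⁺ cells will not be described as a change in memory.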